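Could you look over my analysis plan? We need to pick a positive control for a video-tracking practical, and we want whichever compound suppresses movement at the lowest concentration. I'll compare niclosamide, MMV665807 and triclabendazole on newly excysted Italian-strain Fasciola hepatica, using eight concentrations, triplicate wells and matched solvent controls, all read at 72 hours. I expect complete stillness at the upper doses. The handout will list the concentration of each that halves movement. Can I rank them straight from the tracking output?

Your handout will make a claim only about movement, which is exactly what the tracker measures. You can rank them directly.

Trouble arises when such results are presented as killing. Niclosamide and MMV665807 bring cultured, newly excysted Italian-strain flukes to a standstill while most continue to stain as living after three days. A mortality claim would therefore require viability dyes with solvent and killed controls. For your purpose, a paralysed fluke and a dead fluke both correctly contribute zero movement, so the ranking holds either way.

Here is the plan. Divide each well's movement per fluke by the mean for the solvent wells, and multiply by 100. Plot that percentage against log concentration and fit a sigmoidal curve for each compound. Read off the concentration giving half the control movement, which is the motility IC50, and give its confidence interval.

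Head the table "Motility inhibition at 72 hours" and order it from lowest IC50 to highest. Choose the first compound as your positive control, at a concentration on the curve's bottom plateau.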